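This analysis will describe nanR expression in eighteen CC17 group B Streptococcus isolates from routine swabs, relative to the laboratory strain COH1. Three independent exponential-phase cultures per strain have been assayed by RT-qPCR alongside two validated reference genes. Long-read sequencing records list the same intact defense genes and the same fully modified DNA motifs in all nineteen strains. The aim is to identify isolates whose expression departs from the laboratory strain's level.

We first considered whether the calibrator could be an expression outlier. That can happen, even within a clonal lineage, when a strain favored for easy transformation lacks a restriction-modification system that its relatives carry. Roughly 90% of CC17 isolates have SagCOH1II, which destroys incoming DNA and boosts nanR transcription through upstream methylation. BM110 does not, and calibrating against it would make ordinary isolates look elevated.

The sequencing records establish that our calibrator and isolates share the same active systems. This bias is therefore absent, and standard relative quantification against COH1 will be used.

1. For each culture, we will average technical replicates and calculate ΔCq as the nanR Cq minus the mean reference-gene Cq.
2. We will subtract the mean COH1 ΔCq from each isolate's mean to obtain ΔΔCq.
3. After confirming amplification efficiencies near 100%, we will report 2^(−ΔΔCq) with 95% confidence intervals.
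4. We will compare each isolate with COH1 using Dunnett's test on the ΔCq values.

Departures will be reported as expression differences under these growth conditions.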